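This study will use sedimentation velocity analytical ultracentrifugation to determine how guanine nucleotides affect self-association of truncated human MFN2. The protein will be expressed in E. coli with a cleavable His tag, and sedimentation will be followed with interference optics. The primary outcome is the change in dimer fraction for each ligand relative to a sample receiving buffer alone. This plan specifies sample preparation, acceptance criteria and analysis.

The outcome is interpretable only if the reference sample is empty monomer. Conventional purification in 400 mM salt and 5 mM MgCl₂ yields MFN2 that carries host nucleotide and is predominantly dimeric. Those dimers would sediment in the reference too, concealing the response to GTP.

We will therefore combine high salt with omission of magnesium, since neither change is known to suffice alone. Preparation will take place at 4 °C and pH 7.5. Stages 1–4 will include 2.5 mM β-mercaptoethanol and no magnesium.

1. Cells will be disrupted in 50 mM HEPES containing 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Protein captured on Ni-NTA will be washed in 20 mM HEPES, 1 M NaCl and 30 mM imidazole, then released by increasing imidazole to 300 mM.
3. The tag will be cleaved during overnight dialysis against 20 mM HEPES and 800 mM NaCl.
4. Following protease removal, the sample will be returned to Ni-NTA in dialysis buffer and recovered in wash buffer.
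5. Gel filtration will transfer it into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Each batch must meet two criteria. Gel filtration with light scattering must give approximately 50 kDa, and ion-pair reversed-phase HPLC of denatured material must show no GDP or GTP at 254 nm. Sedimentation cannot replace HPLC, because a monomer may still contain GDP. Failing batches will receive extended high-salt washing and dialysis, an untested remedy, and will be checked again.

Accepted protein at 50 µM will be incubated with buffer or 500 µM ligand for two hours at room temperature. GTP and GDP·BeF₃⁻ are expected to produce dimers, while GDP, GTPγS and GMPPNP should leave monomers. From each sedimentation coefficient distribution, we will calculate dimer area divided by the sum of monomer and dimer areas, then subtract the buffer-only value for the same batch.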